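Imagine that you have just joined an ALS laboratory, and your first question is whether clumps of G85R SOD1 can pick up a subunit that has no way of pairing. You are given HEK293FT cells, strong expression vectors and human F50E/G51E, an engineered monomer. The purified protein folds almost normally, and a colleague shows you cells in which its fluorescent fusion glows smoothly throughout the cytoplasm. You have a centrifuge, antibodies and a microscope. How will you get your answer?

Most of you would co-express the untagged proteins, wait two days, add detergent and look for monomer in the pellet. You would find it. Unfortunately, you would also find it if you forgot the G85R plasmid. By 48 hours in these cells, the overexpressed monomer is about as insoluble as A4V, a strongly aggregating disease mutant.

What about that smooth glow? It tells you that a fusion protein makes no visible inclusions. It cannot tell you whether the untagged protein survives a detergent spin.

So your first step, and the one that matters most, is to express the partner alone. Match the tag, cells, expression level, harvest time and detergent to your real experiment. Divide pellet signal by supernatant signal, and run wild type and A4V as your low and high standards.

Second, make a decision. If the partner is near wild type, you may use its arrival in the pellet as your readout. If not, you can screen lower expression or other substitutions, though neither is a proven cure, and any new variant needs its dimerization checked.

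Third, if the baseline stays high, compare ratios with and without G85R at both 24 and 48 hours. Resist subtracting a constant. These two proteins can reduce each other's insolubility early and still both pellet later. That shows influence, but separate aggregates land in the same tube bottom too.

Fourth, look for association directly. Express fluorescent fusions, apply 0.1% saponin for 30 minutes, then fix. Human monomer alone washes away, so look for retention in mutant inclusions. Beware of the mouse version, which makes its own.

Fifth, express each fusion singly and swap the tags. RFP-tagged monomer can enter YFP-tagged inclusions while the reverse barely works, and dimerizing TurboRFP can push even wild type into inclusions. An answer that depends on the tag is inconclusive.

Remember that all this concerns transient overexpression. It does not tell us what happens at physiological levels, or with every engineered monomer.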